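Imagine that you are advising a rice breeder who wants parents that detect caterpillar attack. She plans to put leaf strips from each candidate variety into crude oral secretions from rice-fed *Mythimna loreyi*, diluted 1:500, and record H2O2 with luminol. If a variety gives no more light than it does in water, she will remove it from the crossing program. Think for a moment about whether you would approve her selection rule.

Her shortlist could leave out varieties that detect the caterpillar perfectly well. Those secretions make luminol glow less, even that dilute, so a flat line doesn't prove there was no burst. Her water control escapes the dimming and can't expose it.

Have her dialyze at 3.5 kDa and apply what stays in the bag, at a final 1:100, to strips rested in sterile water. She should read them beside water-treated strips beforehand, then one, three and five hours later. Ordinary varieties may still give little signal. Tell her to discard no parent over a flat trace from crude secretions.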